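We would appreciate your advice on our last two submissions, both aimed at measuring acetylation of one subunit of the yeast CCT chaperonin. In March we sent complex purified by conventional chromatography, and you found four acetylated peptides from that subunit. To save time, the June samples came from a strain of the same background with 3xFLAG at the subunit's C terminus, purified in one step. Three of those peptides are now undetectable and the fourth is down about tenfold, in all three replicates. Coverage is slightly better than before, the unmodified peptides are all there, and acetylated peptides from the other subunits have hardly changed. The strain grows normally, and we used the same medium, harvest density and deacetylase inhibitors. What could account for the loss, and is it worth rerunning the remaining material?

The likeliest cause is the tag itself, since the loss is confined to the tagged subunit. Rerunning is unlikely to help, because good coverage and preserved acetylation elsewhere argue against an instrument problem or general deacetylation.

1. The tag may prevent acetylation. CCT subunit C termini face into the chamber, where a charged 3xFLAG could alter conformation or enzyme access during assembly without affecting growth. The remedy is untagged complex, or an internal loop tag on another subunit.
2. FLAG purification may recover a different population. It captures free subunit as well as complete rings, which could dilute the acetylated form, although a tenfold drop would require a large excess. Adding size exclusion would correct this.
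3. The strain may carry an unintended change. Sequence the locus and test an independent transformant if the first two explanations fail.

First, compare this subunit's abundance relative to the other seven in the existing March and June data. If it is in excess, use the remaining material for size exclusion and submit the intact complex.

The decisive experiment is to purify tagged and untagged strains side by side by the March method. If acetylation returns in the tagged strain, the purification was responsible. If it stays low, the tag or strain is responsible, and we would use the untagged strain for your measurements.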